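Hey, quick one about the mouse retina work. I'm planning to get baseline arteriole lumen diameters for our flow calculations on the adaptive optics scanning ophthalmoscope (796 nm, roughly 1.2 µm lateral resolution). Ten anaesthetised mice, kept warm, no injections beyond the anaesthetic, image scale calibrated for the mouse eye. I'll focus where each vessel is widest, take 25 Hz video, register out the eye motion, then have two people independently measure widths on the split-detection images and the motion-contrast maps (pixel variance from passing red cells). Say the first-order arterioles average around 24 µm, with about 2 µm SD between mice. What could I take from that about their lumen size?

You could take about 24 µm as the baseline lumen diameter under your anaesthetic, with a 95% confidence interval on the mean of roughly 22.6 to 25.4 µm. That's a sound input for your flow calculations.

Motion contrast only sees red cells, so I did wonder about the plasma layer at the wall. In vessels this size it's roughly a micrometre or so per side, and the variance map accumulates the outermost cell excursions over many frames, which narrows the gap further. What remains is around your resolution limit. Split detection also shows the wall itself, so your lumen measurement doesn't rest on red cells alone. Use each vessel's own diameter when calculating its flow.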